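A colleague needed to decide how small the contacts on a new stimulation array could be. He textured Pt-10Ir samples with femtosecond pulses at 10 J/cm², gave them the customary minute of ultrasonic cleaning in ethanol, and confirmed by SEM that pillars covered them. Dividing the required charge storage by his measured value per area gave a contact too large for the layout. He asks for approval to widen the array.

The pillars were imaged only after sonication. That minute can strip off 5–10 µm fragments of texture while leaving it apparently whole, so his charge storage is probably low and his calculated contact oversized. Before widening anything, he should clean new samples with a CO₂-snow jet, checking the same locations before and after. Snow sheds smaller fragments, up to 2–4 µm, and usually preserves more storage with comparable stability. He should confirm stability by cycling in saline, then recalculate the area. Uncleaned values would mislead, because they include loose nanoparticles.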